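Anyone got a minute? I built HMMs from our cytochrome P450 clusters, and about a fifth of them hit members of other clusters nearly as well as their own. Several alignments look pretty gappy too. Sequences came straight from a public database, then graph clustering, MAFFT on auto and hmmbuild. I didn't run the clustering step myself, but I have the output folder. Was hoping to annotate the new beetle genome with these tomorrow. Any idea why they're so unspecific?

My best bet is that the clustering split closely related P450s into overlapping groups, with fragments and bad gene models adding the gaps. Some cross-hitting is normal, since all P450s share a fold. I'd check in this order:

1. See who hits whom. Reciprocal hits between a few clusters suggest one family was split, so merge them if a quick FastTree tree shows them intermingled.
2. Look at sequence lengths. Keep roughly 450 to 550 residues, remove fusions and sequences missing the haem-binding region, and reduce redundancy with CD-HIT at 90%.
3. Look for mixed clusters, whose HMMs hit many families. Check the folder's logs for loose thresholds, missing coverage filters or low MCL inflation, and split clusters containing distinct clades.
4. Realign the cleaned groups with MAFFT using --localpair --maxiterate 1000, since auto switches to rougher methods for large sets, then rebuild.

Compare bit scores, because E-values will be tiny for nearly everything. Set each model's cutoff between its members and the best outsiders, ideally using held-out sequences.

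For tomorrow, find candidates with Pfam PF00067 and assign families only where one model clearly wins. Place the rest in a tree with named Tribolium P450s, reporting just the clan where support is weak. Watch for tandem copies fused into one gene model, which is common with insect P450s.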